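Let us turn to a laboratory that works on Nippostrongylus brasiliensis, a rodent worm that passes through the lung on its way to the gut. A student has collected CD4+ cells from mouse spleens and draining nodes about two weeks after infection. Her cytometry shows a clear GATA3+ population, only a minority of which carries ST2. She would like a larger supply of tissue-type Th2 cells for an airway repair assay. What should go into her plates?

Th2 cells from a helminth-infected mouse have already been primed, and their next step depends on a tissue signal. Stimulating the T cell receptor again works against that step. With anti-CD3/CD28 you get a lower ST2+ percentage and a smaller ST2+ harvest, even if you include IL-33.

So she should start with bare wells, total CD4+ cells at half a million per mL of complete RPMI, and two cytokines for five days: human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL. She needs neither IL-4 nor anti-IFN-γ. Would TSLP give her more? It helps only in partnership with IL-25, using 25 ng/mL of each.

Now, this approach rests on Heligmosomoides polygyrus infection, so she must check that it carries over to her worm. She should split her cells among this condition, IL-2 alone, and anti-CD3/CD28 with and without IL-33. Then she should count GATA3+ST2+FOXP3− cells and measure amphiregulin in the medium. Success would show that her cells resemble tissue residents, while leaving open whether they could settle in a lung.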